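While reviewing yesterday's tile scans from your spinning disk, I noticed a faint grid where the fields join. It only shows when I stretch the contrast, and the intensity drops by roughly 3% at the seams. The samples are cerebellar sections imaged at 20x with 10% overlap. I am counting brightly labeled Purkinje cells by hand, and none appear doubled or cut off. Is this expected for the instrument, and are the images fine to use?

Yes, this is expected, and the images are fine for your counts. A spinning disk illuminates the edges of each field a little less than the center, so stitching leaves a faint grid. A 3% drop is small and will not hide a brightly labeled Purkinje cell. Your 10% overlap is standard, and the absence of doubled or clipped cells indicates that the tiles are well aligned. Carry on counting, using the stitched image so that cells in the overlaps are scored only once.

If you later want to measure intensity or remove the grid for a figure, apply a flat-field correction to the raw tiles and restitch with linear blending. An image of a uniform dye solution, taken with the same objective and channel, makes a good reference. Alternatively, the BaSiC plugin in Fiji can estimate the correction from the tiles themselves, so keep the unstitched files.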